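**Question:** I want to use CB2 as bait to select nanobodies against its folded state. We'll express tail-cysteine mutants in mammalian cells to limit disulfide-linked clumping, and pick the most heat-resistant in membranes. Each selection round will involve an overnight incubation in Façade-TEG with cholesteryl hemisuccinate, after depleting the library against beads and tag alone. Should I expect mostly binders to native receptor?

**Best answer:** Bead and tag binders are the familiar nuisance, and your depletion addresses them. I am less sure about certifying the bait in one medium and deploying it in another. A fold may manage without some attachment until its original surroundings are stripped away.

In your case, the membrane winner could lack CB2's palmitoylated cysteine. That loss can be invisible in a bilayer but severely destabilising in detergent, perhaps because the tail loses an anchor. You could then enrich binders to unfolded receptor, having passed over a mutant that looks weak in membranes but purifies almost as stable as wild type.

Before committing the library, purify each functional candidate and wild type into selection buffer with equal ligand and cholesteryl hemisuccinate. Rank them by how slowly they lose G protein activation at 40–42 °C. Find the palmitate by tandem mass spectrometry, avoiding reducing agents, which can detach it. Use the best mutant that keeps this site, and verify its activity after a mock overnight round.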